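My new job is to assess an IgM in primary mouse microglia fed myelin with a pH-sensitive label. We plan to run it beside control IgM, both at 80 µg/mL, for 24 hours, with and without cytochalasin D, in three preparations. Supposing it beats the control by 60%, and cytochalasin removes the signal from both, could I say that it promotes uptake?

Myelin merely stuck to the surface wouldn't explain this, given an acid-dependent signal that cytochalasin abolishes. But my only contrast between working cells is one additive against another. Such a gap has no anchor, since either additive could have opened it, from opposite directions.

If the control holds these microglia back, some or all of my 60% is its doing, and I'd be announcing stimulation that may not exist. Cytochalasin can't help, because it wipes out basal uptake too.

So I couldn't say it yet. Control IgM can lower the 24-hour signal below vehicle, perhaps especially in primary cells, though the evidence covers just one product. I'll put buffer-matched vehicle wells, with cells and myelin, on each plate, and estimate intervals from the log ratios across preparations. Control over vehicle will measure any suppression. To write "promotes uptake", I need the interval for antibody over vehicle to clear 1. To add "specifically", I need antibody over control to clear it too.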